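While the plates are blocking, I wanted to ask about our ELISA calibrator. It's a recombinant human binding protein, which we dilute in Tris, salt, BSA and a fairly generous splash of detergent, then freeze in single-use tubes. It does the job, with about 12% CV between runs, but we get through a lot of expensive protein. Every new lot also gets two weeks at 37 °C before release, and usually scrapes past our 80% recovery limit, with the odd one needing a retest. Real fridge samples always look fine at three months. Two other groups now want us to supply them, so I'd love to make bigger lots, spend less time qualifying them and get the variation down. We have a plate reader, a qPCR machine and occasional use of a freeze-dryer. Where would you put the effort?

I'd put the effort into the diluent first, starting with the detergent. Even a mild one can lower a protein's melting temperature, sometimes enough to partly unfold it at 37 °C, and polysorbates form peroxides when warm. Your 37 °C test may therefore be measuring damage that barely happens in cold storage. The shift varies in size and direction between proteins and detergents, so check yours. With 12% CV between runs, assay noise alone could also explain the retests.

1. Run a small formulation screen. Compare your current mix with detergent at zero, 0.01% and 0.05%, each with and without 5% trehalose, keeping BSA at 0.5 to 1%. Use low-binding tubes and test fresh, after freezing, and after one and two weeks at both 25 and 37 °C. Higher initial signal could mean you need less protein, but check parallelism with real samples.

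2. Use the qPCR machine for a thermal shift screen of pH and salt with SYPRO Orange. Leave out BSA and detergent, which swamp the signal. Try the natural ligand too, as it may stabilise the protein considerably, provided your antibodies still bind equally well. These melting temperatures may not hold in your diluent, so also heat aliquots in it, with and without detergent, for 30 minutes at 25 to 70 °C, then run the ELISA. Stress future lots at least 10 to 12 °C below where signal halves, and below where it starts falling. Treat that as an upper limit, since refolding can hide unfolding.

3. Find where the variation arises. Compare several tubes on one plate, then one pooled sample across days. If the days dominate, work on timing, temperature and pipetting. Always run stressed and unstressed tubes on the same plate, in at least triplicate.

4. Make one large lot of the winner. Dispense it as a 10 to 20 times concentrate, store at minus 80 °C and ship on dry ice. Keep reference tubes to assign values to future lots. Qualifying once a year is probably your biggest time saving.

5. Shorten release once you have supporting data. Use the stress test to qualify the formulation, then release lots on potency against the reference, parallelism and tube uniformity, with real-time stability running alongside. Agree this with the other groups first.

I'd only freeze-dry if they need ambient shipping or lack reliable freezers. Trehalose with low salt is a good starting point, but it adds cycle development and reconstitution error.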